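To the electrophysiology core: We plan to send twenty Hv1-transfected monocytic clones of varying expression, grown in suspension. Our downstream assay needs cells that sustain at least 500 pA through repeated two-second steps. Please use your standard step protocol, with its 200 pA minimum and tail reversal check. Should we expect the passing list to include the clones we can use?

Reply: A fixed bar does exclude real positives that fall beneath it, much as purity cutoffs exclude root DNA that would amplify. In monocytic suppressor cells from tumors, tiny currents and leak-distorted tails make our standard criteria misleading, and corrected ramps with pH and blocker tests are needed.

Some of your weak clones may likewise fail despite having working channels. That would matter if you were counting expressers, but any clone too faint or fragile for our protocol also misses your stricter requirement. Expect the usable ones to pass. We will run ordinary steps and tails, and return those sustaining 500 pA.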